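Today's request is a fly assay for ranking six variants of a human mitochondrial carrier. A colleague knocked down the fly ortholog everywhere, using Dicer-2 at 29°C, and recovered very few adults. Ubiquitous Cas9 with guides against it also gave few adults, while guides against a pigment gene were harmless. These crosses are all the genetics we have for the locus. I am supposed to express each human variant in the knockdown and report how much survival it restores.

What would failure to rescue mean? I could call a variant defective only if the flies were dying for lack of the carrier. Poor survival is so easy to cause that RNAi and somatic CRISPR can both produce it through unrelated artifacts. The pigment control says nothing about what our own guides hit. The ranking needs a germline null beneath it, so this is my order of work.

1. I will repeat the knockdown at 25°C, at 29°C, and at 29°C with Dicer-2, beside hairpins against dispensable genes. Death confined to the strongest condition, or shared by those controls, would be suspicious.

2. Whatever that shows, I will cross our guides to nos-GAL4 with UAS-Cas9 and screen a few dozen founders. I want two independent, sequenced deletions that remove essential coding sequence and shift the frame. I will also check whether the carrier sits inside another gene that cutting could disturb.

3. The deciding experiment is survival of trans-heterozygotes at 29°C, compared with Mendelian expectations and control crosses. I will invert the vials before eclosion, because adults lost in the food look like developmental deaths.

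4. If the nulls die, I will test rescue with the reference human protein. If that works, I can rank the variants in the nulls.

5. If the nulls thrive, I will put each reagent into null and wild-type backgrounds. With a knockdown adults and b siblings in the null background, and c and d in wild type, the odds ratio is ad/bc. Its 95% interval is exp[ln(ad/bc) ± 1.96√(1/a + 1/b + 1/c + 1/d)]. An interval above one indicates protection, as compensation predicts. Continued death in nulls indicates an artifact of that particular reagent.

Healthy nulls might still have subtle defects, but I would need a different readout. I will hold the variant constructs until step 3 is scored.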